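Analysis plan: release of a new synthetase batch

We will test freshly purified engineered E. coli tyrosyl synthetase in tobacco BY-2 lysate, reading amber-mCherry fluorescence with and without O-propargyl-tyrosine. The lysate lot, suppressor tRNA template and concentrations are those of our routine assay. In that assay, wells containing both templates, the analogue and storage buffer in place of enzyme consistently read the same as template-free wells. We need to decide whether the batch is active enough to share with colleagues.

We will judge the batch by the ordinary comparison of fluorescence with and without the analogue.

That comparison misleads when the lysate can load the analogue onto the suppressor tRNA by itself, as BY-2 appears to do with 4-azido-phenylalanine. An inactive batch would then still give an analogue-dependent signal. Here, the storage buffer wells already contain everything such a route would need, and they sit at background. Since the lysate lot, tRNA, analogue and concentrations are unchanged, no host correction is needed.

We will run replicate reactions with and without O-propargyl-tyrosine, alongside a template-free blank and an mCherry reference with no amber codon. We will subtract the blank from all readings, divide each test reading by the reference, and report the mean and spread for both conditions. The analogue-free value will show any readthrough with natural amino acids.

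A clear, reproducible increase with the analogue will count as evidence of activity. In that case, we will release the batch with its yield relative to the reference written on the label.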